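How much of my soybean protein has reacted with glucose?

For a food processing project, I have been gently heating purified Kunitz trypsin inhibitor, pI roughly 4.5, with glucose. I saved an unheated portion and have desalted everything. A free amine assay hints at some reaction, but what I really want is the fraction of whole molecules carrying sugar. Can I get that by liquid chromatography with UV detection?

A boronate column's bound peak can contain unglycated protein as well as glycated, and salt can increase that contamination when the protein is acidic. So use this column, but replace the traditional 250 mM ammonium acetate and magnesium with plain 100 mM ammonium acetate, pH 8.6. Adjust downward against your unheated portion only while injections remain reproducible. Release bound protein with 400 mM sorbitol and calculate bound / (bound + unbound) from the 280 nm areas. These conditions come from a fungal enzyme, so check by intact mass that most glycated inhibitor is captured.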